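An imaging analyst would naturally assume that two smoothing filters of equal width make a fair contest. However, a filter confined by anatomical boundaries averages fewer image elements. On a score that penalises smoothing, it can prevail just by doing less. Matching one visible property leaves other contributors to a score free to decide the winner.

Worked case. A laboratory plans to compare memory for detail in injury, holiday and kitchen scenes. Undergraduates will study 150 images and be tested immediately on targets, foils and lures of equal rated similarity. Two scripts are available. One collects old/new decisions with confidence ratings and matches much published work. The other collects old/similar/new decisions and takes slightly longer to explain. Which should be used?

Equal similarity, like equal filter width, controls only one input, and whichever category has more of another will gain undeserved credit. The filter benefits from doing less, and a scene category can benefit from being retrieved less. Under the first script, kitchens could appear best discriminated because their originals often fail to come to mind.

Choose the second script. The imaging problem calls for a better matched control, whereas this one calls for a response that separates a noticed change from an unretrieved original. "New" covers both, however confidently it is given. Define "similar" for all participants as resembling a studied image, and place foils in each category. Compare P(similar | lure) − P(similar | foil) by repeated-measures analysis. Report P(new | lure) − P(new | target) only as a link to earlier work, because it can order emotional and neutral scenes the other way round.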